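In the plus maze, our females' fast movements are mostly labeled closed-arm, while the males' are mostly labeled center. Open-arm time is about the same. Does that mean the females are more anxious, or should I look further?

Not on that evidence. Open-arm avoidance is the main anxiety measure, and your sexes look alike on it, unless both barely go out. I'd check three explanations, in this order:

1. The labels may reflect how movements are assigned to zones. A speed cutoff can catch only the fastest part of a trip, missing its origin and destination. That fragment then gets one label, perhaps from its start, end or peak speed. Both sexes could be running between closed arms, with males fastest in the center and females deeper inside. Look up the rule, then add about 1 s of track on each side and relabel by the zones visited, in order. Longer windows touch more zones, so try 0.5 and 2 s too. To see where they move fast, recalculate fast distance per zone frame by frame.

2. The females may simply be more active, as is common in rodents. A fixed speed cutoff could catch their ordinary closed-arm walking but only the males' quick crossings. Compare total distance and closed-arm entries, and try the cutoff 25% higher and lower.

3. The males may really spend longer in the center, which is hard to interpret as anxiety. Divide fast movements by time in each zone to see whether the difference remains.

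The quickest check is to watch about 20 flagged movements per sex, across several animals, noting where the animal actually sets off and stops. If the routes really differ, score percent open-arm entries, stretch-attend postures and retreats from the open arms, ideally blind and with each animal as one data point. If those also differ, confirm with a light-dark box before calling it anxiety.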